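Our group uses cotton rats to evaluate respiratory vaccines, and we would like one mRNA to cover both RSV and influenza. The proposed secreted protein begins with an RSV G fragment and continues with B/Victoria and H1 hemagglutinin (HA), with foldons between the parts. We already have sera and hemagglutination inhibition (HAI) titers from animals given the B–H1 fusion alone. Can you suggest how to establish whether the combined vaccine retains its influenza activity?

An HAI titer arises when an animal translates the mRNA, displays the folded HA to its immune system, and makes antibodies that stop virus from agglutinating red cells. It therefore depends on how the HA is presented within the chain. B HA can elicit lower titers when another domain precedes it, even between foldons and with long linkers, and its neighbor may also be affected.

I would make the lead candidate signal peptide, B, H1, then G, keeping foldons with glycine-rich linkers at the junctions. That preference comes from limited mouse work and is unverified for cotton rats or RSV G, so include your G-first version as a comparator if you can.

Establish that both are secreted whole, and vaccinate a fresh B–H1 control group concurrently. Measure G antibodies and HAI for both strains. Express each HAI result as 2^d with confidence limits, where d is the mean log2 titer minus that of the control. If both fusions lose activity, supply G on a separate mRNA.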